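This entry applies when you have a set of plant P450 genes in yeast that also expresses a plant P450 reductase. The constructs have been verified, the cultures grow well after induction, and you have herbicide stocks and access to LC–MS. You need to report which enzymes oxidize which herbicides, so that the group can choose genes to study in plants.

Most people would first run everything through one assay with one dependable control herbicide. That can lose active enzymes. Nicosulfuron can yield product in microsomes but none in intact cells, while pinoxaden and clodinafop can do the opposite. The causes are not established.

1. Choose the format by substrate. Start nicosulfuron in microsomes. Whole cells are useful for bentazon and tembotrione.
2. In each format, include an enzyme known to oxidize the same herbicide, such as maize CYP81A9 for nicosulfuron. Turnover of another compound cannot validate a blank.
3. Bead-lyse induced, dense cultures in the cold. Spin at 10,000 × g to remove debris, then at 100,000 × g to collect microsomes.
4. Set up 100 µL reactions with 250 µg protein and 200 µM herbicide in 50 mM Tris-HCl, pH 7.5. Keep the substrate high because binding can be weak.
5. Add NADPH to 1 mM, since membranes lack their own supply. Incubate at 28 °C for 20 minutes, extending to 120 for weak activity. Include empty-vector and no-NADPH reactions to reveal background.
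6. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL promptly, because acid hydrolyzes sulfonylureas. Require NADPH-dependent product above background, identified by accurate mass and fragmentation.
7. **If a substrate is not validated in microsomes, follow every negative with whole-cell feeding.** Incubate induced cultures with herbicide for 24 hours beside empty-vector yeast, and compare supernatants by LC–MS. Do this even when expression is confirmed, because the protein's presence does not show that the assay can detect its activity.
8. Before ranking enzymes, find the linear range for time and protein, and measure expression, which can vary over a hundredfold. Multiply a unique tryptic peptide's light-to-heavy ratio by the amount of labeled standard to obtain the P450 amount. Divide microsomal product by time and that amount. Whole-cell results do not give specific activities.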